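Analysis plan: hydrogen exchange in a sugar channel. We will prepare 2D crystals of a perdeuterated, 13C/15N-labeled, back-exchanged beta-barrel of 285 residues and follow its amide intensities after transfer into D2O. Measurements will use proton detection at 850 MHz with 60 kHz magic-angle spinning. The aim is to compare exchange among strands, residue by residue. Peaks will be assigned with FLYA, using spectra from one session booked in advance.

The assignment session will include the six standard 3D spectra plus the 4D pair, (H)COCANH and (H)(CO)CACONH. For a barrel this size, the six alone can leave FLYA with only about a quarter of the sequence confidently assigned, even at excellent resolution. We will budget for the pair to roughly double that, to around 140 residues, although the yield for this channel is untested. Further spectra get low priority, with an expected gain of only 5–10% of the sequence. Exchange rates will be reported for assignments verified against the spectra.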